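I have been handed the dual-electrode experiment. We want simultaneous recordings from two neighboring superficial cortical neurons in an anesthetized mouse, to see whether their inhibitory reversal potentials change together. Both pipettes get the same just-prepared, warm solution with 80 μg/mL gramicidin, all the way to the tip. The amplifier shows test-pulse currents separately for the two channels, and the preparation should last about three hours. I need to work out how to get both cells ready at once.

My instinct from slices is to hold the first good cell while its partner gets up to an hour to open. But would that hour buy anything? With this mixture in living cortex, useful access arrives in roughly 10 minutes, and a patch still over 100 MΩ at that stage apparently stays useless. I would be risking my good cell for another 20–50 minutes while its partner went nowhere.

So I need two clocks, each started at its own gigaseal. Every 30–60 seconds I will read the transient from a −10 mV step. Resistance in MΩ is 10 over the peak in nA, which means I want a steady peak above 0.1 nA. Whichever channel falls short at ten minutes gets a new pipette and a new neuron. I must not let a slight improvement talk me into staying.

The cutoff is only one lab's working experience, so I will overlay the curves from all my early attempts. If most stall, I will remake the solution. If the good ones finish near the limit, I will let a few slow ones run and relax it only if they prove recordable.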